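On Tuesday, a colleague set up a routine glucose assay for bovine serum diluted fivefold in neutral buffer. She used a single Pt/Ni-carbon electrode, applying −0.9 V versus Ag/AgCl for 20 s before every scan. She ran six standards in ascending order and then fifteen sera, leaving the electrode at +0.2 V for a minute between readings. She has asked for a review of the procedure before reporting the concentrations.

A positive potential between readings is a familiar habit from platinum work, but it targets the wrong metal here. Platinum chiefly furnishes hydroxide, and NiOOH carries out the glucose oxidation. Waiting at +0.2 V, or even at 0 V, makes repeated use worse, probably because oxidized nickel keeps hold of gluconate. Her upper standards and subsequent sera may therefore have been measured at declining sensitivity.

Simply deleting the wait would be insufficient, as the signal also decays with the −0.9 V pulse alone. She should change it to −0.2 V for 60 s, applied in the same quiet solution after each scan. Only then should she swap solutions and pulse again.

That value is a starting point, and the gluconate explanation remains a proposal. She can test the choice by repeatedly scanning her highest standard, assigning separate electrodes to no hold and to potentials around −0.2 V. Raw currents should guide the decision, since peak ratios can mask deterioration. Once drift is minimal, blanks settle and spikes are recovered, she should recalibrate a freshly conditioned electrode and remeasure the sera.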